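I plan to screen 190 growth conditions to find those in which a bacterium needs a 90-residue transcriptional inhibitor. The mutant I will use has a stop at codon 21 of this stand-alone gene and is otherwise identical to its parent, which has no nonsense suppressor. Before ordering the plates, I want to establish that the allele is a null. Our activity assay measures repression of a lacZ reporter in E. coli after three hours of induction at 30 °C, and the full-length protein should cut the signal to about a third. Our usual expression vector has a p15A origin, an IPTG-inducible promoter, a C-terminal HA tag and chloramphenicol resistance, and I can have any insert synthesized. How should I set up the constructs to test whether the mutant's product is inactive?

My first thought is to synthesize the first 20 codons and see whether that peptide represses. But the mutant still carries the other 70 codons, and a short construct would discard them. A ribosome starting at an internal ATG, GTG or TTG beyond the stop could make a fragment containing most of the protein. If that fragment represses, my peptide would test dead while the real allele retained function, and I could waste 190 conditions.

Does anything exclude that? Having no suppressor makes substantial readthrough unlikely, but it does nothing to prevent internal initiation. The stand-alone gene and matched parent dispose of polarity and background differences. So restarting remains a possibility, and the insert must allow it to happen.

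The tag points the same way. Fused directly to residue 20, HA would create an artificial peptide with potentially different stability. Placed after codon 90, it leaves that peptide untouched and marks any in-frame restart or readthrough product. Repression by the tagged wild type would show that the tag is tolerated.

The host could also mislead me. Many E. coli strains carry an amber suppressor, which could rescue a TAG allele while both controls behaved perfectly.

I would therefore synthesize the entire gene twice, as wild type and with the exact codon 21 stop, each with its native ribosome-binding region and HA after codon 90. I would compare both with empty vector in a suppressor-free reporter strain, after three hours of induction at 30 °C. My one added check would be an anti-HA blot of those cultures, using a gel and transfer suited to very small proteins.

I expect the wild type to give about a third of the empty-vector signal and the mutant to show no repression. I am fairly confident, though initiation can differ between species. That result, with no downstream product, would justify ordering the plates, whereas residual repression would send me to a clean deletion.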